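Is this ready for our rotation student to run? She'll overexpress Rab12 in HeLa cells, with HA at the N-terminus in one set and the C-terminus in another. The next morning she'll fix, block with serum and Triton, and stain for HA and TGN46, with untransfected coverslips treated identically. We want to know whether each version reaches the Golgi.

Nonspecific anti-HA staining is the usual concern, and your untransfected coverslips will reveal that. They won't reveal background made by the target itself. An antibody can't distinguish a docked molecule from an undocked spare, and when spares abound, fixation turns them into a permanent fog. Both your constructs may leave plenty of Rab12 in the cytosol, so she could get two diffuse patterns and decide that neither version is targeted.

Trying both ends gives no protection, as soluble Rab12 can cover the Golgi signal in either case. Have her let it out before she fixes.

She should chill 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate, plus a batch at fivefold strength. Pipetting gently, she washes the live cells twice in 1× buffer and adds digitonin at 40 µg/mL for 5 minutes on ice. She then washes, leaves them for 5 minutes in 5× buffer, washes in 1× and fixes. Success varies from lab to lab, so keep a directly fixed coverslip for each construct. She should check that extraction reduces the diffuse signal without distorting TGN46, and shorten the treatment if cells detach.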